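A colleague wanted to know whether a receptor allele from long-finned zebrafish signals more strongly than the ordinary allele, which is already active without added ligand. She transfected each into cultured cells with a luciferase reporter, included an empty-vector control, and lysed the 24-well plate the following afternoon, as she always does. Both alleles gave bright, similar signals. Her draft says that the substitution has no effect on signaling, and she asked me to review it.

That conclusion is premature. By 24 hours, overexpression can saturate the response, letting a weaker allele catch up and hiding even a threefold difference. Repeat with 100 ng each of receptor and reporter plasmid per well, and lyse about 9 hours after adding the mix. That timing is only a starting guess for these cells. Alternatively, titrate receptor plasmid in doublings from about 6 ng at 24 hours, holding reporter and total DNA constant. Compare fold inductions over empty vector where both are above baseline and still rising, and confirm equal protein there by immunoblot.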